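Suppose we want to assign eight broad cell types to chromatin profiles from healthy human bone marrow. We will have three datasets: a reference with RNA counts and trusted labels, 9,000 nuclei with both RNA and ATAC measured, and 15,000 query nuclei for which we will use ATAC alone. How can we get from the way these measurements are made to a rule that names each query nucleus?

The usual rule predicts labels from peaks, using the paired nuclei as a bridge. In healthy human marrow, this misclassifies broad types more often than using accessibility pooled by gene, under both Seurat bridge integration and partial least squares (PLS).

Consider how the counts arise. A diploid nucleus has about two copies of each locus, and only some accessible copies yield sequenced fragments. Many open peaks therefore read zero. Summing across a gene gathers several chances to see accessibility. This suggests that pooling helps by reducing noise, but the explanation is unconfirmed. Peaks might instead need better tuning or more paired cells.

The reference has labels and RNA, while the query has ATAC, so we link them through the nuclei that have both measurements.

1. Define gene activity G(i,g) as the number of fragments in nucleus i overlapping gene g or the 2 kb upstream, a customary window. Compute it for bridge and query with the same gene coordinates and normalization.
2. Build a reference matrix Y with eight columns. Enter +1 where a cell has that label and −1 elsewhere.
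3. Fit PLS predicting Y from reference RNA, starting with eight components, one per label.
4. Apply this model to bridge RNA. Rescale the scores as the Φ-Space package does, leaving them continuous.
5. Fit a second PLS model predicting those scores from the bridge's G.
6. Apply it to the query's G and rescale again.
7. Give each nucleus its highest-scoring label.

These settings work, though they have not been shown to be the best. Seurat gives similar classification error when it also receives G, so the choice in step 1 deserves the most care.

Summation does erase which individual element was open. We therefore retain peaks for enhancer questions and use G to transfer the labels.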